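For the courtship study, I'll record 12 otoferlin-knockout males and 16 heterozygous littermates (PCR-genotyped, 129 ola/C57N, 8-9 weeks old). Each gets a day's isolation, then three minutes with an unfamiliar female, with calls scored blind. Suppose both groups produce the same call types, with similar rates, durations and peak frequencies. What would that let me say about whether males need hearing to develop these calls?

The inference depends first on the groups really differing in hearing. Otoferlin loss disables transmitter release from inner hair cells, producing profound deafness from the outset, whereas one working copy supports essentially normal hearing. The 129 and C57 backgrounds can carry progressive hearing loss, but erasing the contrast would require the controls to have been nearly deaf throughout development. That is unlikely at 8 to 9 weeks. Likewise, an occasional PCR error would only dilute a difference, and concealing a major vocal defect would take many misassignments. Auditory brainstem responses could document the contrast, but there is little reason to doubt it.

The female's contribution does not automatically cancel, because her calls would make both groups look more alike. Males nevertheless produce most of the calls in these encounters. To conceal silent or markedly abnormal knockouts, females would have to replace their output at male-like rates, durations and frequencies. A small dilution is credible, but compensation that complete is not.

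The groups may also differ in DNA flanking the knockout and in the social experience that accompanies deafness, although using littermates balances most background and rearing effects. Such differences would matter more if the calls differed. To explain similarity, they would have to offset a hearing effect across several measures at once, which is implausible.

The result would therefore support the conclusion that males of this background do not need to hear themselves or others to develop these courtship call types, with broadly normal rates, durations and peak frequencies. It would leave open differences smaller than the confidence intervals can exclude, as well as effects on unmeasured features such as sequencing or attractiveness to females.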